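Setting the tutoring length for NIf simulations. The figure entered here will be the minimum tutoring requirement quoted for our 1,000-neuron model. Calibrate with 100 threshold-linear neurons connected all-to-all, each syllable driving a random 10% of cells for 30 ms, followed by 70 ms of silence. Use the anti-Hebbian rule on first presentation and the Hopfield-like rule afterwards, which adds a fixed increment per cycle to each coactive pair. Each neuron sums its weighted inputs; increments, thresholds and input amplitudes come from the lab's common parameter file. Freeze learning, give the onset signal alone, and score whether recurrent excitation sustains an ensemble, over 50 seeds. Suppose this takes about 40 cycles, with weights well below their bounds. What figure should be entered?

Let's write down what keeps an ensemble going. Each active neuron must receive enough input from its partners to stay above threshold after the onset signal ends. That input is roughly the number of partners, times their firing rate, times the learned weight, and the weight grows by a fixed increment each cycle.

Now we put the two networks side by side. With 100 neurons, a syllable recruits 10 cells, so each has 9 partners. With 1,000, it recruits 100 cells, so each has 99. The inputs are summed, and the common parameter file gives both networks the same increments and thresholds, so nothing compensates for size. Each cycle therefore adds about eleven times as much recurrent drive in the full model. Our calibration needs 9 times 40, or about 360, partner-increments, and the full model gets there in 360 divided by 99, or roughly 3.6 cycles. Weight bounds won't interfere, because the small network stays well below them and the large one needs even smaller weights.

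We should also ask whether the first, anti-Hebbian presentation spoils that scaling. It takes one cycle at either size, and any negative weight it leaves within an ensemble must be repaid per synapse, which extra partners do not speed up. If that decrement is comparable to one increment, it adds another cycle or so. It would have to consume most of the 40 cycles to make the two networks learn at similar speeds, and nothing given suggests that.

So we should not enter 40, which would overstate the requirement roughly tenfold. Our rough figure is 4 Hopfield-like cycles, or about 5 presentations including the first. Since this will be quoted as a minimum, we should run the 1,000-neuron model itself, freezing learning after each of cycles 1 to 10 across the 50 seeds, and enter the first count that reliably sustains an ensemble.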